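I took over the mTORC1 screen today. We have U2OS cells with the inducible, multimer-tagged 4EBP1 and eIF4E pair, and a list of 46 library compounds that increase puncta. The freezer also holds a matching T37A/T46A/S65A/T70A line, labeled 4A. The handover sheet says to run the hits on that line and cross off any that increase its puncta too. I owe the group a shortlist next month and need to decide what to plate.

That rule only works if 4A ignores mTORC1, and in this reporter it can still gain puncta on inhibition. I could end up crossing off our best inhibitors. Anything positive in both lines stays on my list.

Would adding S83A rescue it? I can't count on that, since the extra sites are inferred and unmapped. I'll order 4EBP1 with all its serines and threonines turned into alanines. Swapping the RAIP motif for alanines is my fallback, as it is less well characterized. I also need nonbinding Y54A/L59A to catch compounds that simply aggregate the reporter.

Not every lab sees the same behavior, so my first plate will test ours. Each construct, including 4A and wild type, gets vehicle or 50 nM Torin1 for 12 hours. I'll titrate induction, bin by fluorescence and count cells exceeding ten puncta, about 50 cells per replicate in triplicate. Inhibited wild type should reach roughly 70–90%. I'll trust the new always-on line only if it starts high and Torin1 adds nothing.

Because phosphatases affect puncta too, the final shortlist will rest on endogenous phospho-S6K and phospho-4EBP1 blots.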